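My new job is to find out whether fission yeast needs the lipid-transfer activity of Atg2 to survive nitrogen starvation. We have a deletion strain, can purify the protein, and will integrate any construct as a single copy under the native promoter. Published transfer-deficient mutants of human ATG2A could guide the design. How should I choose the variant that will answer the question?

Most people would worry about overexpression, but a single copy under its own promoter deals with that.

What bothers me is borrowing a mutation for its advertised effect. A residue can serve two purposes, and replacing it sacrifices both. In one bacterial kinase, swapping tail tyrosines for phenylalanine to prevent phosphorylation can instead imitate it, probably because the swap also breaks a contact between subunits.

Atg2 both carries lipid and links membranes. If my substitutions weakened the link, dying cells would lead me to exaggerate the need for transfer.

Some of those human mutants reportedly tether badly, on limited in vitro evidence, so in yeast I can only suspect it. Correct expression and localisation would not clear a variant, since docking on one membrane says nothing about catching another.

I will make several candidates, including smaller substitutions, and measure transfer and liposome capture with the same lipids and partners. I will vary protein concentration so that saturation hides nothing. The variant I want loses transfer and keeps capture. If none does, I must report that failed rescue cannot separate the two.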